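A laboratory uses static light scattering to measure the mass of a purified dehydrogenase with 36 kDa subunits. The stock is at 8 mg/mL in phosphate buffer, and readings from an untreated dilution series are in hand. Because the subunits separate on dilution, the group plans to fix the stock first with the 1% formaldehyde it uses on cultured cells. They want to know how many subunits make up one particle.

Light scattering arises from every particle in the beam, each contributing at zero angle in proportion to its mass squared. The instrument therefore reports M = Σwᵢ Mᵢ, where wᵢ is each species' weight fraction. If a fraction f joins into clusters of n particles, then

apparent mass / true mass = (1 − f) + fn.

Setting f = 0.05 and n = 21 doubles the answer. Since 1% formaldehyde can aggregate purified protein within 10 minutes, fixation itself could supply the extra subunits.

Keeping f small calls for a gentler reagent. The NHS ester BS³ at 1-10 mM generally preserves small-angle X-ray scattering (SAXS) curves for up to an hour. Apply it fresh at 1 mM for 30 minutes, amine-free near pH 7.4, and quench with 20-50 mM Tris, pH 8. The fallback is 0.1% formaldehyde for at most 20 minutes, quenched with 500 mM Tris, pH 8.

These limits rest on few proteins. Confirm linkage on a denaturing gel, and reject any treatment that lifts low-angle SAXS intensity above that of equally concentrated untreated stock.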